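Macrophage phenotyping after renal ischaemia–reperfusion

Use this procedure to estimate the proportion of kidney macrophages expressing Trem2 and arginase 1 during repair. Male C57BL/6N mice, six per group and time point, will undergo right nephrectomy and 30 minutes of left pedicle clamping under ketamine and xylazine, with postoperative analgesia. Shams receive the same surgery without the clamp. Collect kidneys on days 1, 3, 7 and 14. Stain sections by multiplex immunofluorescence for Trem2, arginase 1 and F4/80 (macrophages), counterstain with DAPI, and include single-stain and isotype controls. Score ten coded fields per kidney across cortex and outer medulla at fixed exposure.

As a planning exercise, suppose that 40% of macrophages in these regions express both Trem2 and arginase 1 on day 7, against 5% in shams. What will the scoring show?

I first want to know whether there will be enough cells to count. At a rough 10 to 20 F4/80-positive cells per sham field and 50 to 100 after injury, ten fields give 100 to 200 and 500 to 1,000 cells. Counting error is then only a few percentage points, against a 35-point gap.

Could some of those cells be dendritic cells? Kidney phagocytes share markers, but most F4/80-bright cells, including many carrying CD11c, are macrophages, while conventional dendritic cells are fewer and generally stain weakly. If dendritic cells made up a tenth of my count and none were double-positive, 40% would become 36%. To inflate the figure, they would need to express both Trem2 and arginase 1 more often than macrophages do, which is unlikely.

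I also wonder about autofluorescent casts and injured tubules. To create the difference, they would have to make about a third of macrophages falsely positive in two channels. Requiring a nucleated F4/80-positive cell, with thresholds set from the controls on injured tissue, should keep that error far smaller.

I therefore expect the scoring to show roughly 40% of F4/80-positive cells expressing both Trem2 and arginase 1 on day 7, against about 5% in shams. That is about an eightfold rise, with positive cells probably concentrated around damaged outer medullary tubules.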